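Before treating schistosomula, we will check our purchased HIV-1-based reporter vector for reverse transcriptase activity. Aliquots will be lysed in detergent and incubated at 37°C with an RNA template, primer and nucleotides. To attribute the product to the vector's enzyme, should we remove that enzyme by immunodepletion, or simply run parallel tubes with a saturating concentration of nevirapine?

Review. An inhibitor control in a worm project made me pause, because living tissue between a drug and its enzyme can make real activity look spurious. Intact schistosomula retain their provirus signal under nevirapine, perhaps by excluding or exporting it, so their transduction is verified with heated vector and junction sequencing.

Those explanations need a barrier or a working pump, and your tubes contain neither. Detergent has freed the enzyme, and nevirapine binds it directly without being metabolised. Immunodepletion would be needless work. Use the parallel tubes, match the solvent, and attribute the drug-sensitive activity to the vector's reverse transcriptase.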